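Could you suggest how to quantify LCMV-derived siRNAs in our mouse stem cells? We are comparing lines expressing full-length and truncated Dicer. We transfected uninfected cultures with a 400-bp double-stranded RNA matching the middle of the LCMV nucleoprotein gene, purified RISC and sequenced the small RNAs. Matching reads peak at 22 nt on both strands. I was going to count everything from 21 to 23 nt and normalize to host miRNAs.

Count all 21–23-nt reads matching either strand of your duplex, as you intended. Multiply by 1,000,000, divide by host miRNA reads, and compare the lines.

Size alone becomes misleading during LCMV infection, when viral 5′ ends yield largely Dicer-independent fragments with a non-templated G. Those persist through RISC purification and reach the siRNA window, so they need their own tally. Your cells are uninfected and received only an internal stretch of the gene, leaving no viral termini to generate them. No extra filter is needed, and your two-stranded 22-nt peak supports Dicer processing.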